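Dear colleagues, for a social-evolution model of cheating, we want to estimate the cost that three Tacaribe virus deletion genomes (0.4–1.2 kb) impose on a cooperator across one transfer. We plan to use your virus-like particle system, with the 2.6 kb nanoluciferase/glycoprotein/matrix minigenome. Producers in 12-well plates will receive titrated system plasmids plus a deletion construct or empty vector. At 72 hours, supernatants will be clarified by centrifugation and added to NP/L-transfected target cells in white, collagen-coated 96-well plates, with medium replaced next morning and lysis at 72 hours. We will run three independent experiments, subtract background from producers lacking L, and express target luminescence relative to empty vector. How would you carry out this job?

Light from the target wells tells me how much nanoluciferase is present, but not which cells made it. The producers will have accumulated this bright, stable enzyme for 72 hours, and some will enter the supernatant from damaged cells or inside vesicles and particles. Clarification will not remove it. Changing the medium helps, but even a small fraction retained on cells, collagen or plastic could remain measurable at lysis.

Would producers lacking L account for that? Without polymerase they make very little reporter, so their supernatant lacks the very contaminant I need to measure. Gentle washing is a cheap way to reduce it. Yet even if all the light is made in the targets, I still have to ask whether it reflects the cheat's effect. Deletion genomes probably compete for limited NP and L, and these targets are given an extra supply of exactly those proteins. Competition could ease, while cells receiving fewer minigenomes could amplify them towards the same plateau over three days. Both effects would make a harmful cheat look nearly harmless, consistently across all three experiments.

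The helpers boost the signal, but they may be dispensable, since incoming particles bring replication machinery with them and the reporter is very sensitive.

I would therefore take the cost estimate from untransfected targets, putting half of each supernatant on NP/L targets for comparison and giving each set its own empty-vector reference. I would also wash both sets at the medium change. The untransfected reference must sit well above background and decline with supernatant dilution, and a ratio near one in supplemented cells alone would not show that cheating is free.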